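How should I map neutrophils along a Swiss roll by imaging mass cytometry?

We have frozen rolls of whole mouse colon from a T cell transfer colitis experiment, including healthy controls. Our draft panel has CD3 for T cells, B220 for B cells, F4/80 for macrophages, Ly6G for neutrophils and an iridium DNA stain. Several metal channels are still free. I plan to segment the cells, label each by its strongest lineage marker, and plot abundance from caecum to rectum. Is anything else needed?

Spend two free channels on neutrophil elastase and EpCAM. Absorptive cells in the distal mouse colon make abundant Ly6G even when healthy, while the proximal lining makes little or none. Your labelling rule would turn that into a convincing neutrophil gradient towards the rectum. Metal tags avoid autofluorescence, but they still report real epithelial protein. Subtracting the healthy profile also fails, because colitis can expand or destroy the cells responsible.

I would proceed as follows.

1. Validate the enlarged panel on healthy proximal, healthy distal and inflamed regions. Myeloperoxidase can replace elastase, although it also labels some monocytes. S100A8 or lipocalin-2 alone is unsuitable, since inflamed epithelium can express both.
2. Place acquisition regions at matching distances from the anus in every roll.
3. Assign epithelial identity before any immune label. Call a cell a neutrophil only when it is EpCAM-negative and elastase-positive. This is the change that most affects your map.
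4. Inspect a subset for ring-shaped or lobed nuclei. If the iridium image is too coarse, check the same markers with DAPI on an adjacent section.
5. Review crypt abscesses and intraepithelial neutrophils manually, because segmentation mixes signals from touching cells.
6. At each position in each mouse, divide the neutrophil total by the length of muscularis mucosae imaged. Using area would dilute the counts in swollen tissue.

Healthy distal regions should come out almost empty. If your neutrophil labels form continuous lines along the surface or crypts, revisit the epithelial classification. For anything already acquired with Ly6G as the only neutrophil marker, limit automated counting to lamina propria and submucosa, and describe the epithelial signal as distal colonocytes in your legends.

The expression evidence comes from single-cell sequencing and frozen-section fluorescence in a narrow range of mice, and this counting procedure has not been benchmarked. Your validation run will show how your own clone and fixation behave.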